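A molecule can be plentiful yet escape detection when the part that a test depends on is hidden or altered.

Consider proteins bearing a GPI lipid anchor, which are identified partly by their entry into a detergent layer. When they aggregate, some stay in the water and appear unanchored, probably because the lipid is buried. Unfolding them with guanidine first sends nearly all into the detergent.

Now apply this to a plan.

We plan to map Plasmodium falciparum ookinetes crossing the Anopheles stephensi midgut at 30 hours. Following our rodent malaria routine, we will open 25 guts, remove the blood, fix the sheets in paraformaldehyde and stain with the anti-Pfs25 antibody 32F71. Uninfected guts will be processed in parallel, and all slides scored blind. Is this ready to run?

Both tests rely on one molecular feature surviving the sample's history, and both undercount if it doesn't.

| Anchor test | Gut map |
|---|---|
| Lipid anchor | Antibody's site on Pfs25 |
| Aggregation | Fixation |
| Protein seems unanchored | Gut seems uninvaded |

The plan is not ready. Clone 32F71 apparently does not recognise paraformaldehyde-fixed ookinetes, probably because its site changes shape, so heavily infected guts can look empty. Uninfected controls cannot expose that failure. Unlike aggregation, it has no established reversal, so change the preparation.

- For this map, collect blood-filled guts at 28–32 hours, cut complete series of 2 µm sections and stain with Giemsa. Allow 300–400 sections per gut.
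- If sheets are essential, first validate another stain on known infected material.
- Reserve 32F71 for early oocysts on unfixed guts, or bloodmeal smears fixed in acetone.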